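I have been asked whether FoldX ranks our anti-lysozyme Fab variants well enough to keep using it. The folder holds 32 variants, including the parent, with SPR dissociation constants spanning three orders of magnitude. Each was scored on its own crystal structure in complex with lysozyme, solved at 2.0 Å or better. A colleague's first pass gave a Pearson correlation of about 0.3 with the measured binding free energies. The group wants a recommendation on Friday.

My first question is where the coordinates came from. When variants are modeled from a template, the correlation reflects the building program as well as the score. Errors shared by all the models can survive minimization, repair and averaging, so I would rebuild with a second program, making sure Rosetta was one of the two, before blaming FoldX.

Here, though, every complex was determined from its own diffraction data. No program had to predict how the interface accommodates a substitution, so there is no builder to vary. I can evaluate the score directly.

I will confirm that each structure went through RepairPDB and that AnalyseComplex treated the heavy and light chains as one partner. Then I will check the conversion ΔG = RT ln Kd, with Kd in molar units, inspect the scatter plot and bootstrap over variants. With only 32 points the interval will be wide, so it belongs in my report, alongside the SPR replicate error.

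If the number holds, I will tell the group that FoldX shows weak agreement on this panel and that we should not rely on it to rank these Fabs.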